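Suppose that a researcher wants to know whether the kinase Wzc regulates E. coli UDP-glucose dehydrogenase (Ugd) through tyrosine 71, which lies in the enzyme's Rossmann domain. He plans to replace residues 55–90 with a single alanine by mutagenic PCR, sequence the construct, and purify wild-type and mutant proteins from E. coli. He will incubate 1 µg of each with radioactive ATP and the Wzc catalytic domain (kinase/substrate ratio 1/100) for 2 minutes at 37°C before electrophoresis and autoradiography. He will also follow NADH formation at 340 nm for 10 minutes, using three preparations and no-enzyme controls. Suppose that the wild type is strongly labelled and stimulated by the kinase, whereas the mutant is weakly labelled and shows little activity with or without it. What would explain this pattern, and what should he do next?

Losing tyrosine 71 could explain weak labelling, but removing only a regulatory site should leave basal activity largely intact. This mutant is barely active even without kinase. Replacing 36 residues removes structural elements of the Rossmann fold that binds NAD+, so the domain is probably misfolded. That could both abolish catalysis and prevent Wzc from recognising tyrosines elsewhere, and a disabled enzyme cannot reveal whether stimulation has been lost.

The likeliest explanation is therefore structural damage, leaving tyrosine 71's role unresolved. He should make Y71F, check its folding and basal activity, and repeat both assays. Retained basal activity with reduced labelling and no stimulation would support regulation through that residue.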